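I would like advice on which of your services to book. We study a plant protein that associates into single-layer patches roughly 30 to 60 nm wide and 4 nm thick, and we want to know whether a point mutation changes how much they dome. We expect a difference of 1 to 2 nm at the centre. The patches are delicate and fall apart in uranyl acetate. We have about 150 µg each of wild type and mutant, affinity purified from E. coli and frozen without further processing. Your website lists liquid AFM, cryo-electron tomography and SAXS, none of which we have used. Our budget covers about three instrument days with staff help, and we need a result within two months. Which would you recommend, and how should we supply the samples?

I would book cryo-electron tomography. It shows the patches unstained and without a supporting surface, which matters because adsorption to mica for AFM could alter the doming by as much as your expected difference. SAXS averages over the population, so your range of widths would be hard to separate from a change in curvature. A 1 to 2 nm difference is demanding, but plausible to detect by comparing many patches of similar width.

Use half a day to a day for grid screening and the remaining two for collection, split equally between the samples. Aim for at least 100 patches each, fit their curvature, and exclude those touching the air-water interface, which can distort them. Try to screen within three weeks to leave a month for analysis, and confirm when booking whether your quote covers grid preparation and processing.

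Before that, thaw a small portion of each sample, spin it for five minutes at about 10,000 g, and check the supernatant by SDS-PAGE and dynamic light scattering. Frozen affinity eluates often contain aggregates, and the patches may not have survived. If each is in a single tube, aliquot at this first thaw. Heavy aggregation would call for a fresh prep with size exclusion, which could consume too much of your present stock.

Supply both in the same buffer, ideally one in which you know patches form, or otherwise 20 mM HEPES at pH 7.5 with 150 mM NaCl. Remove eluent and any glycerol by microdialysis, since glycerol reduces contrast. Aim for 50 µL at about 1 mg/mL, as each grid takes 3 to 4 µL. Bring them on ice without refreezing, along with the gel image and buffer and tag details.

If screening shows that the patches break up or all sit at the ice surfaces, move the remaining days to liquid AFM. If your proteins have a His tag, leave it on and start the AFM at pH 6.5 without magnesium. The partly charged tag may tether the patches to mica loosely enough to keep their curve, though this is uncertain for your protein, so check the wild type first. Under identical, gentle conditions AFM could still reveal a difference, although two flat samples would be inconclusive.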